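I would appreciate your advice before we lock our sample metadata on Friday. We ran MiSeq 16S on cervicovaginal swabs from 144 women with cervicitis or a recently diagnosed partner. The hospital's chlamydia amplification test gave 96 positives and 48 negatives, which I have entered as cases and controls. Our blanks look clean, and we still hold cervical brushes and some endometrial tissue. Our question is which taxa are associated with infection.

Please wait to lock the file, as around four controls could be infected. That comes from p(1−Se)/[p(1−Se)+(1−p)Sp], using two-thirds for prevalence p, 0.95 for clinical sensitivity Se and 1 for specificity Sp. Try other sensitivities too.

Start by checking that your pipeline can name Chlamydia trachomatis, then list every control with reads. The hospital's lower detection limit cannot rule these infections out, because its swab may have collected too little. With clean blanks and no clustering around heavily positive wells, I would expect most to be real.

Next, make new extracts from those women's brushes and tissue, and run replicate chlamydia-specific qPCR. Data behind my expectation are scarce, so add blanks and several controls without reads. If those controls amplify similarly, withhold judgment.

Otherwise, enter confirmed women as cases, record endometrial status in its own column, and preserve the hospital result for a sensitivity analysis. None of your 96 cases should move for lack of reads, since 16S often misses chlamydia. Finally, check that reads broadly rise with qPCR load among infected women.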